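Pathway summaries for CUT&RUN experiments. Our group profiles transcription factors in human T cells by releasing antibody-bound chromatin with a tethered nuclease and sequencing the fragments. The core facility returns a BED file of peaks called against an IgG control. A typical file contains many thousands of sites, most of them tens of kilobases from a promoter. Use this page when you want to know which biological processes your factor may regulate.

1. Give peaks within 5 kb of a transcription start site to the closest gene, because proximity is dependable there.
2. Pool DNase sites and CAGE enhancers across cell types, and cut out promoter windows. Do not widen them to 1 kb, which harms enrichment much more often than it helps.
3. Attach all targets supported by direct ChIA-PET contacts, CAGE correlation or DNase correlation. These catch enhancers that skip their neighbors.
4. **Give every distal peak still unassigned to the gene with the closest start site.** This step matters most. Keeping only linked peaks looks rigorous, but catalogs miss so many connections that the lost signal cancels the benefit of linking. Those gaps are the same whether peaks come from CUT&RUN or ChIP-seq.
5. Confirm that every input peak has at least one gene, since a table join can silently drop rows.
6. Run Poly-Enrich at FDR < 0.05. It adjusts for assigned sequence length, which matters because larger territories collect more peaks by chance.
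7. Treat individual targets as tentative, because this map trades precision for sensitivity.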